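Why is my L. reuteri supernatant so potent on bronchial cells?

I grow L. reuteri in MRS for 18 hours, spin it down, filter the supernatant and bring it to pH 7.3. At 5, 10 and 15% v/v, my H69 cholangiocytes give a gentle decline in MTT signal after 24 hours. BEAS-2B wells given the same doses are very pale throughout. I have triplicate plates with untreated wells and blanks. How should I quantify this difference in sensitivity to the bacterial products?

Best answer: You can't attribute it to the bacteria yet. Plain MRS can halve the BEAS-2B signal at around 3%, compared with around 30% for H69, so broth alone could produce your pattern. Neutralising doesn't remove that toxicity. Adding a 10% broth control won't rescue the comparison either, since you would be dividing one tiny signal by another.

Repeat with much lower doses. Put 80 µL of uninoculated, pH-matched MRS into 1,920 µL of cell medium to make 4%. Carry 1 mL into 1 mL of medium six times, reaching 0.0625%. Dilute your supernatant identically and put both series on both lines, extending H69 towards 40%.

Subtract blanks and express everything as a percentage of untreated cells. For each line, find the highest broth dose retaining about 90% viability. Compare the lines only at or below the lower of those limits, using supernatant viability divided by matched broth viability. A ratio near one means you haven't shown a bacterial effect.

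Those tolerance figures rest on limited evidence, so trust your own titration over them.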